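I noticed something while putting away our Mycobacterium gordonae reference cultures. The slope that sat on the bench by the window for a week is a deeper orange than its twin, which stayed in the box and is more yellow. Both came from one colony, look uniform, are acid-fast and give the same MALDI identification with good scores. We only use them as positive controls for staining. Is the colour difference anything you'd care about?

No, that's normal for M. gordonae. It is a scotochromogen, meaning it makes yellow to orange carotenoid pigment even in the dark, and prolonged light commonly deepens the colour. A week by the window is quite enough to explain what you saw. With a single parent colony, uniform growth and matching MALDI results, you have no reason to suspect a mix-up or do more identification.

The pigment has no bearing on acid-fastness, so either slope is fine as a staining control. I'd keep the boxed one as the source for your next subculture, simply because sunlight and windowsill warmth can dry a slope and shorten its life. Put them both away in the dark with the caps tight. The orange one may well stay darker, but fresh growth from it in the dark should return to the usual shade.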